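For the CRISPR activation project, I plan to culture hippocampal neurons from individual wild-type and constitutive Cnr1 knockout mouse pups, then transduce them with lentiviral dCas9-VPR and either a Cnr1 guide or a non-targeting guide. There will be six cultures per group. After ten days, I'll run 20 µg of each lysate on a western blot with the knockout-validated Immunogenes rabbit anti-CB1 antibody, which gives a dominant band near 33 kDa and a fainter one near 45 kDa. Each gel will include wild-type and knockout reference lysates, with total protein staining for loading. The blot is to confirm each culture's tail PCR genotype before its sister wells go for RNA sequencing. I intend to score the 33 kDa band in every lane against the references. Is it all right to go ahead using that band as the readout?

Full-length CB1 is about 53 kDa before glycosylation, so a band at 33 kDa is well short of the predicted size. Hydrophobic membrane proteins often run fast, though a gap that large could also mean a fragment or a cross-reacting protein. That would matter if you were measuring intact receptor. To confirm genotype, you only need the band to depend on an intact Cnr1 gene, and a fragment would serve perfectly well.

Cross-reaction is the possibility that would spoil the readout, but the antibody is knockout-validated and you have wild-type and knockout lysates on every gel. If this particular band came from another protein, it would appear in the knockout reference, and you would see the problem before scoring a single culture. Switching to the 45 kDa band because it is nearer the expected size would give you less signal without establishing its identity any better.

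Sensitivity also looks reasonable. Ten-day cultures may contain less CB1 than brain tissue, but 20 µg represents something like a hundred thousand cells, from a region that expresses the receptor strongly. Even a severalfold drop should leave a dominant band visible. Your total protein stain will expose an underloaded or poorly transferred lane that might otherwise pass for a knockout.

Does it matter how this band responds to the activation? It would if you were using the blot to show that the guide worked. A band can vanish in a knockout without growing when transcription rises, and two bands from one gene need not move together. The evidence on that is mixed for CB1, so you would have to check each band separately before using it to measure upregulation.

Here you are only asking whether the band is present. A wild-type culture gets the same call whether its band strengthens or stays as it was, and extra transcription in a knockout cannot restore deleted coding sequence. Since each culture comes from one pup, the realistic errors are a swapped sample or a mistaken tail PCR, and either should show up as a plain disagreement between the blot and the recorded genotype.

So yes, go ahead and score the 33 kDa band as present or absent against the references, and use that to confirm each culture before its sister wells go for sequencing.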